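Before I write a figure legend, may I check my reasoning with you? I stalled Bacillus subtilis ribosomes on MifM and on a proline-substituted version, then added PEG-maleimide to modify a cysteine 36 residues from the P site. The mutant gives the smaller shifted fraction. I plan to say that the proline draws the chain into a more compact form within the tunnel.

That claim could be backwards. Exposed cysteines reach different maximum labelling in different constructs, and an extended chain can have the lower maximum. Scan both chains with single cysteines every five residues from about 45 inward to 20, widening the range until you see a plateau and a floor. Divide each shifted fraction by its own construct's plateau, then locate the drop through one half. Your mutant is more compact only if that drop lies farther from the P site. For now, the legend should say only that position 36 is less accessible.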